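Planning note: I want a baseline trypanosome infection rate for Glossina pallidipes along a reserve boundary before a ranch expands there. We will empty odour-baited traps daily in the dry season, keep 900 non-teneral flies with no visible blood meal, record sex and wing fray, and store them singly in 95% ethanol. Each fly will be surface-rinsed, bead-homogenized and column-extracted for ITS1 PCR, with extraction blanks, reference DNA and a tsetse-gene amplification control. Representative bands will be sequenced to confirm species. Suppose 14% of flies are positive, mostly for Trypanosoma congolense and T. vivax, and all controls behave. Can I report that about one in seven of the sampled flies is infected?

The result is 126 positives among 900 flies, giving a 95% interval of roughly 12–16%, somewhat wider if positives cluster by trap. Clean blanks argue against laboratory contamination, the tsetse-gene control against failed extraction or gross inhibition, and sequencing against misidentified bands. Trap bias and season limit extrapolation, but do not affect a statement confined to the sampled flies.

The remaining step is from parasite DNA to infection. In mammalian blood, that inference is reasonable because the DNA comes from parasites living in the host. A tsetse fly, however, swallows other animals' parasites every few days, and most ingested trypanosomes fail to establish. Their DNA can remain detectable for days, and a multicopy target such as ITS1 requires very little of it.

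Excluding visibly fed flies removes the freshest meals, but every non-teneral fly has fed, and a hungry fly entering a trap may still carry residues. Surface rinsing does not reach these. Beside a reserve, where wild hosts commonly carry trypanosomes, such flies could make up a substantial share of the positives. Homogenizing the whole fly also discards the location of the signal: T. vivax develops in the mouthparts, so its DNA in the midgut suggests only a recent meal, yet both give the same band. Even a rise in positivity with wing fray would not establish how many positives were true infections.

Reporting one in seven as infected therefore risks overstating the baseline by an amount these data cannot determine. The supportable statement is that 14% of sampled flies carried detectable trypanosome DNA. Since an infection rate is the goal, the plan should change before collection: a random subset of a few hundred flies should be dissected fresh, with mouthparts, midgut and salivary glands examined for live parasites before the tissues go into ethanol.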